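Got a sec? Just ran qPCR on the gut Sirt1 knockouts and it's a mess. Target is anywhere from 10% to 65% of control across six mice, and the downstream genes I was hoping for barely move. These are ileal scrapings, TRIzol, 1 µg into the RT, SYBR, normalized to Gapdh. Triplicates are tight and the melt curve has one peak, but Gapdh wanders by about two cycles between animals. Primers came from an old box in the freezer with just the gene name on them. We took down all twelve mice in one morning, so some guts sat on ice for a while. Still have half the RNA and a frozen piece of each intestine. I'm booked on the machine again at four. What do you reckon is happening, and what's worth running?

My bet is that the knockout is fine and you're seeing variable amounts of non-epithelial tissue in the scrapings, plus uneven RNA quality. Stromal and immune cells still express Sirt1, and a two-cycle Gapdh shift could mean fourfold error. The primers are also suspect, because the common exon 4 deletion leaves a stable, shortened transcript that primers elsewhere will detect.

1. Before four, check the RNA on a TapeStation or gel, and compare Gapdh Ct with time on ice. Re-extract degraded samples from the frozen tissue, and reprecipitate any with poor 260/230 ratios.
2. If time allows, DNase-treat some RNA and make fresh cDNA with no-RT controls, since Gapdh pseudogenes can amplify from genomic DNA.
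3. At four, run Sirt1 and Gapdh with two other references, such as Tbp and Rplp0, plus Epcam and Vim if you have them. If renormalizing tightens the results, Gapdh was the problem. If residual Sirt1 tracks Vim, it's the scraping.
4. Order a pair with one primer inside the floxed exon.

Save some frozen tissue for a recombination PCR and a western, where a smaller band is expected with the exon 4 allele. Staining won't necessarily distinguish that protein.

If the spread survives all this, look up your driver, since some Villin-Cre lines, such as Tg(Vil1-cre)20Syr, can leave patches of crypts undeleted. This varies by allele and colony, so check sections with an in situ probe for the floxed exon.

Don't judge the downstream genes until deletion is confirmed. Next time, process mice one at a time, alternating genotypes, and isolate epithelium with EDTA.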